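Can a measurement agree with itself and still fail to repeat?

Ask people to attend to either a large letter or the small letters composing it. Their speed difference is consistent across halves of one session, yet poorly predicts next week's score, probably because a passing state affects both halves.

Likewise, rabbits immunized together give one estimate of how potently a vaccine's antibodies block parasites. Another cohort, identically vaccinated, can give quite another, for unknown reasons. In both cases, the internal repeats never vary something that moves the answer.

**Exercise.**

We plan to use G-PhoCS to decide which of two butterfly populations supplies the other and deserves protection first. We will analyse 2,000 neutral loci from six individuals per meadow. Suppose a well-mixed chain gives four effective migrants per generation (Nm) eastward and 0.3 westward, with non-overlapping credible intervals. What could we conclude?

**Solution.** Both intervals come from inside one run, so they may omit whatever changes on starting afresh. The chain corresponds to one session or cohort, and its samples to the trials or rabbits. Calling the western meadow the source could therefore protect the wrong site.

Above roughly Nm = 1, G-PhoCS runs on identical data can disagree in both size and direction, probably because nearly freely interbreeding populations retain little trace of which way lineages moved. Even the 0.3 is suspect. Run at least three chains with different seeds, and test whether your settings recover one-way and symmetric migration from matched simulations. Unless both checks support more, conclude only that gene flow is high and its direction unresolved.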